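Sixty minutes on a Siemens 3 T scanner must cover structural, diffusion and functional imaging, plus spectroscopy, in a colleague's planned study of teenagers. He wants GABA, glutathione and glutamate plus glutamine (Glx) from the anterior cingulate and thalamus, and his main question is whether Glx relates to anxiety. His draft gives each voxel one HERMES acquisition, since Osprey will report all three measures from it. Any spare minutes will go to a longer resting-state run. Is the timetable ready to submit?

The timetable needs one addition, which is a short-echo-time PRESS scan in each voxel. At an echo time of 35 ms, 64 averages repeated every 2 seconds take about two minutes. He should budget a little over four minutes for both regions, plus setup and water references.

His draft assumes that the Glx supplied by HERMES identifies the same high and low individuals as the conventional measurement. For this age group, these regions and this equipment, neither the sum spectrum nor the GABA difference spectrum does so reliably. An association with anxiety could not be assumed to hold for PRESS Glx. Nor could he mend it afterwards, since a conversion factor preserves everyone's order and tissue correction does not reliably restore agreement.

Agreement varies from lab to lab, so he should use the paired scans to calculate the Spearman correlation of each HERMES estimate with PRESS, with confidence intervals. A convincingly strong result would support using that estimate for ranking in later projects. For this session, he should take the minutes from the resting-state extension, name PRESS as the primary Glx measure, and keep HERMES for GABA and glutathione.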